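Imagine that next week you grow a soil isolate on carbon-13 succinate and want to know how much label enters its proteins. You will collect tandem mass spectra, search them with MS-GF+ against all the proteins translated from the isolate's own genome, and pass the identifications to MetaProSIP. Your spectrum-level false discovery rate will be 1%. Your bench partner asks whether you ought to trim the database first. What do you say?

Think about when trimming helps. If you build a database from Casanovo predictions and admit them generously, you also admit variants with the same mass as reference peptides. In a mock community with carbon-13-labeled E. coli, those variants can win the spectra, and the reference sequences lose credit for the label. That is why you keep only predictions above 0.99 before searching such a database.

Now look at where your sequences come from. Every one is translated from the genome of the organism in the flask. There are no de novo predictions in the file, so there are no predicted variants to remove and no Casanovo scores to filter on. Cutting entries could throw away proteins that your isolate really makes.

You will still get occasional chance matches, and ordinary false discovery control is there to handle them. So tell your partner that the whole database stays. Search it with decoys, accept matches at your 1% threshold, and measure incorporation in MetaProSIP just as you planned.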